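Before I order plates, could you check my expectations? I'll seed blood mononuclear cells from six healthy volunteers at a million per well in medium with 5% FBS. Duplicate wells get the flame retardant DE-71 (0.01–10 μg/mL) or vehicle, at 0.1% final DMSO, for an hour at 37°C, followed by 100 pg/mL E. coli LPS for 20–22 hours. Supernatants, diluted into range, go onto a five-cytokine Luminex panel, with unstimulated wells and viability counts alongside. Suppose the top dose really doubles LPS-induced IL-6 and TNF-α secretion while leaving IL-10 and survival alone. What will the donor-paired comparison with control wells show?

The first thing I'd consider is the solvent, since DMSO can alter LPS-induced cytokine release. Its substantial effects generally appear nearer 0.5–1% and above, though, and your treated and control wells both contain 0.1%. Any small shift is therefore shared. To hide a doubling, DMSO would have to block the action of DE-71 specifically, and there is no good reason to expect that.

The other question is whether a ceiling could compress the difference. LPS at 100 pg/mL in serum usually gives a clear but submaximal monocyte response, and you are supposing that the extra secretion really occurs. IL-6 could exceed the Luminex range in neat supernatant, but diluting into range deals with that. Donors may differ several-fold in absolute output, which largely cancels when each is compared with their own vehicle wells.

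You should see about twice as much IL-6 and TNF-α with 10 μg/mL DE-71 plus LPS as with vehicle plus LPS, with IL-10 ratios near one and similar viability. Average the duplicates and analyse the six paired log ratios, which should centre near one on a log2 scale. As a rough illustration, if individual donors' ratios run from 1.5 to 2.7, the geometric mean will be about two and its 95% interval will comfortably exclude one. Your expectation is sound, and I'd order the plates.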